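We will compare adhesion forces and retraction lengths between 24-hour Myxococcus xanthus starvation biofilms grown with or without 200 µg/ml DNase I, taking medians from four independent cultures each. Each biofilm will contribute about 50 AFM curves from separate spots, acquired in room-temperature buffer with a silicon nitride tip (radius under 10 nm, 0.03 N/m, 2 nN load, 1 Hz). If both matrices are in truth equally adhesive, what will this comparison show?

A sharp tip pressed repeatedly into a biofilm can pick up matrix polymer, which may change its stickiness. To create a false treatment effect, that coating would have to differ systematically between the groups, as it might if we measured all the untreated samples first with one tip. Both groups are exposed to fouling, so with calibrated cantilevers, a fresh tip for each biofilm and alternating measurement order, it should mainly add scatter.

Individual curves will vary widely because each samples a small patch and a few polymer strands. The median of about 50 spots will damp that variation, and we will treat the four cultures per group as our replicates. Retraction length will be read separately, because it reflects how far strands stretch before detaching, and removing DNA could alter that without altering adhesion.

With equally adhesive matrices, we therefore expect overlapping median adhesion forces and no consistent DNase effect beyond variation between cultures. Retraction lengths should overlap too, provided the matrices are also similarly extensible.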